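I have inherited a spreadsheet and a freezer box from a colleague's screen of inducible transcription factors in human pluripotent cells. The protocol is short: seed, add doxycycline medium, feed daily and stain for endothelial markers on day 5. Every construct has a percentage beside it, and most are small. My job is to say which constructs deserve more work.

I notice that these cells saw one medium and were never passaged, so I cannot yet blame the constructs. SOX17 can score about ten times higher after sparse replating, and ETV2 about three times higher in a better base medium. Other factors may behave differently, which I can only learn by trying.

I will rerun each in plain DMEM/F12, mTeSR and LaSR basal. Within each medium, I will replate some wells on day 2 at about 18,000 cells/cm², continuing doxycycline, and leave matching wells untouched. My recommendations will wait for those results.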